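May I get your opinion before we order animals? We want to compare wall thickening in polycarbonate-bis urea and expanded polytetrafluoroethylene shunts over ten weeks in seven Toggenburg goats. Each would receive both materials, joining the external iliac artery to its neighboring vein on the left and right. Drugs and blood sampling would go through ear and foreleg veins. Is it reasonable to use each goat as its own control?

Yes. The arrangement that causes trouble is a carotid-to-jugular graft on each side of the neck. There, some goats develop narrowing of both jugulars and brain swelling within about a month and need euthanasia, although results vary enough between labs that anyone using it should check locally.

Your shunts sit in the pelvis, and your plan leaves the neck vessels alone. They neither obstruct the head's drainage nor tap its arteries. Randomize which side gets each material, provide your usual postoperative care, and compare wall thickness within each goat as planned.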